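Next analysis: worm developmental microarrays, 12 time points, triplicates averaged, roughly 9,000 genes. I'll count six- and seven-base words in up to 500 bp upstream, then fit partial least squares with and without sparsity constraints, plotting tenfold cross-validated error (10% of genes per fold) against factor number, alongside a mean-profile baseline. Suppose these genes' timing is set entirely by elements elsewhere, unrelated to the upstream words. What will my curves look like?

Let's put the dimensions on the board. We have 4,096 six-base words and 16,384 seven-base words, so about 20,000 predictors for 8,100 training genes per fold. Partial least squares will readily find word combinations that track expression by chance, and training error will fall as we add factors.

Could that flexibility look like predictive power? Our plot uses held-out genes, whose words tell us nothing about their timing. The best available prediction is therefore the mean profile, and each chance association adds variance to it. We get a spurious gain only if test information enters the fit, so word selection and sparsity tuning belong inside the training folds. Picking the lowest of many noisy points could give a tiny dip, but hardly a convincing one with 9,000 genes.

We might also worry about recent duplicates or divergent neighbours, which can share upstream sequence and expression across folds. They would have to be numerous and strongly matched to outweigh the noise fitted across all the other genes, which is unlikely under your premise.

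So we draw the baseline as a horizontal line, with both models meeting it at zero factors. The unconstrained curve sits above it from the first factor and climbs, eventually flattening. The sparse curve will generally stay closer, and may be nearly flat under strong sparsity. Neither falls meaningfully below the baseline, and the best factor number is zero, or one if our plot starts there.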